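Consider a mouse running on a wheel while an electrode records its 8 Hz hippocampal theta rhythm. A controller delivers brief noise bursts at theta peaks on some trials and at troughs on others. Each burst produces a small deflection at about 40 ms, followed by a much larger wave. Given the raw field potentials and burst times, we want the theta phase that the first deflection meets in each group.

A quick zero-phase analysis could show both groups nearly aligned, falsely suggesting failed targeting. Write their filtered signals as E + A and E − A, where A is ongoing theta and E is evoked activity, spread backward by filtering. At onset, A can dominate, leaving them correctly opposed. Once E dominates, both angles approach E's.

Excluding future samples removes this leak. Fourier transform raw data ending at 40 ms, zero negative frequencies, double positive ones, multiply by a causal 6–10 Hz filter's complex response, invert, and take the final angle. This estimate lags, so real resetting remains possible.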